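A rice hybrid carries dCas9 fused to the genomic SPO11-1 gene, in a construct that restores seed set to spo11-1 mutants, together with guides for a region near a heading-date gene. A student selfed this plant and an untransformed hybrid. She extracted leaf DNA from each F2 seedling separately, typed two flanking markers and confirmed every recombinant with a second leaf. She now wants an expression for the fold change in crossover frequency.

Hastily subtracting a pollen-assay background here would exaggerate any difference between the hybrids. The reason follows from how the counts arise.

An observed rate is approximately r + b, where r is true recombination and b is false calling. When pollen nuclei are typed by digital PCR across short intervals, b can rival r. Mixed parental pollen has r = 0, so it measures b, giving the ratio (test − b)/(control − b).

These genotypes, however, come from individual seedlings, with recombinants independently confirmed. Thus b is effectively zero, and the ordinary calculation applies.

Each seedling comes from one egg and one sperm, so N plants sample 2N meioses. With k recombinant chromosomes, r = k/(2N), and the fold change is (k₁/N₁)/(k₀/N₀), where 1 denotes test and 0 control. For rare events, its natural logarithm has a standard error near √(1/k₁ + 1/k₀).

An intronless cDNA fusion would raise doubts about activity, but hers is genomic and rescues the mutant. She can report the plain ratio. Because stimulation varies among laboratories, she should retest any increase in heterozygous progeny.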